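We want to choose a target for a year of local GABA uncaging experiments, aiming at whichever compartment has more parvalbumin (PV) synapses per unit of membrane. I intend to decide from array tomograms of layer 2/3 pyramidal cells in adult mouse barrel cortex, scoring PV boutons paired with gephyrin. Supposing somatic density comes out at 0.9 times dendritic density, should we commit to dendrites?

Recount first, because that ranking could reverse. Gephyrin scoring in such tomograms retains about nine tenths of dendritic PV synapses but just two thirds to four fifths of somatic ones, so your 0.9 could really be 1.0 to 1.2.

Score PV boutons with VGAT, GAD and synapsin across two successive sections or more, bordered by GABA-A receptor α1 in one. Audit both postsynaptic markers, as α1 could also be uneven: hide them, mark about 100 PV/VGAT contacts per compartment, and reveal the omissions. Choose your target from the recounted densities.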